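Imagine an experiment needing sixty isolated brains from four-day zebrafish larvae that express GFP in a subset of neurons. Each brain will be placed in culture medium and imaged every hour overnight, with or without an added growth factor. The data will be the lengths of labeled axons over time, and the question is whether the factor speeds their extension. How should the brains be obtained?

Dissect the brains by hand from anesthetized, unfixed larvae, and move each straight into culture. This follows from how the measurement is produced.

An extension rate is the change in an axon's length divided by the time between images. That change occurs only if the neuron is alive and growing throughout the recording. Every preparation step must therefore leave the tissue living.

Sixty dissections are tedious, and for whole-mount immunostaining a batch of this size would be a reason to try bulk isolation. Larvae fixed in 2% trichloroacetic acid and briefly digested with collagenase can fall apart when swirled, releasing intact brains. That procedure starts with fixation, however, which kills the cells. These brains must grow overnight in medium, so ordinary dissection is the right choice, and there is no reason to pilot the alternative.

Proceed as follows.

1. Prepare sterile dissection saline, fine forceps and dishes of the laboratory's usual explant medium, with either growth factor or vehicle.
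2. Divide the work into sessions small enough that brains do not wait long before imaging. Include both conditions in every session.
3. Deeply anesthetize a larva under the approved animal protocol and transfer it to the saline.
4. Remove the eyes, skin and surrounding tissue, sever the spinal cord at a consistent level, and lift out the brain without pinching it.
5. Exclude torn brains, then assign each remaining one at random to a condition.
6. Secure the explants for imaging and keep them at the same temperature.
7. Collect a GFP stack every hour, using low illumination to limit light damage.
8. Trace the same axons across frames, and calculate each rate as final length minus initial length, divided by elapsed time.
9. Average the rates within each brain, since its axons share one preparation, and compare those averages between the treated and vehicle groups to decide whether the factor speeds extension.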